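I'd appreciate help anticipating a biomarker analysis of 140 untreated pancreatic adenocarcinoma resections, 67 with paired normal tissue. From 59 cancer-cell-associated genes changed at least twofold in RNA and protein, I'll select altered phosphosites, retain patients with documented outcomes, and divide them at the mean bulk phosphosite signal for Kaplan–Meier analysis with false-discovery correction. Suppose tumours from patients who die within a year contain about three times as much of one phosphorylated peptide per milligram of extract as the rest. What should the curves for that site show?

With a threefold difference, the cohort mean will lie between the two outcome groups, placing most early deaths above the cutoff and most longer survivors below it, provided the difference is typical of those tumours. Bulk signal could partly reflect cancer-cell content, which varies widely in these stroma-rich tumours. However, that bears on why the peptide is elevated, and patients are sorted by the same measured signal whatever its source.

The high-signal curve should therefore fall steeply during the first year and lie clearly below the low-signal curve, with shorter median survival. Given a reasonable number of early deaths, that separation is likely to survive false-discovery correction.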